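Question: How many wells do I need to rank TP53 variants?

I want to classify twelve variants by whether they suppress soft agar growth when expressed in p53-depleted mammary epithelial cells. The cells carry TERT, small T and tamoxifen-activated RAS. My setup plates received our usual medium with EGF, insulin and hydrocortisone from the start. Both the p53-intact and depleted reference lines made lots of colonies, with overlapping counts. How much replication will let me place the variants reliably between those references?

Best answer: Separate your references before choosing a sample size. Constant EGF, insulin and hydrocortisone can let these cells form colonies despite working p53. A functional variant could then look inactive, however many wells you plate.

Wash the cells in supplement-free medium. Leave all three supplements out of the base agar, cell layer and overlay, but put RAS inducer in each. On day 3, restore the supplements at their usual concentrations, using equal feed volumes. Feed with complete medium and inducer every two to three days, and count at about three weeks. The early deprivation should suppress the p53-intact reference much more than the depleted one.

Pilot this beside your current schedule, with uninduced wells, since the evidence comes from one cell system. If background persists, look for serum or pituitary extract and try a longer gap. If neither reference grows, check viability and shorten it.

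Once wild-type p53 add-back clearly suppresses colonies, use the variation between independent runs to plan replication. Your ranking will describe colony suppression after transient deprivation, which may partly reflect stress tolerance.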